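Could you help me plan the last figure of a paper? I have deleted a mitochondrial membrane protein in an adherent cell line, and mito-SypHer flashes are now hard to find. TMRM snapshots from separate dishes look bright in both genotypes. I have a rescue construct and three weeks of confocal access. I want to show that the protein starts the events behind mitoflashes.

Spend that time filming TMRM and SypHer together in every cell. Your snapshots show that the mitochondria are polarized, but cannot tell you how often they briefly depolarize. Those depolarizations may be continuing normally, with only their pH response, the flash, missing.

Acquire both channels at 37°C and one frame per second or faster. Start TMRM at 20 nM for fibroblasts or 4 nM for HeLa. Build your event list solely from abrupt, reversible TMRM losses that exceed noise. Then revisit each location in SypHer, confirm focus, and look for a rise beginning within about a frame.

Give the figure two panels: depolarizations per cell per minute, and depolarizations with flashes divided by all depolarizations. A lower rate supports your initiation hypothesis. A normal rate with a smaller fraction implicates the pH response, without identifying the mechanism.

Aim for 60–200 events per condition across three or more experiments, including the rescue, and check cell health and both probes' range. Experience elsewhere is mixed, so begin by seeing whether roughly nine in ten wild-type events produce a flash.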